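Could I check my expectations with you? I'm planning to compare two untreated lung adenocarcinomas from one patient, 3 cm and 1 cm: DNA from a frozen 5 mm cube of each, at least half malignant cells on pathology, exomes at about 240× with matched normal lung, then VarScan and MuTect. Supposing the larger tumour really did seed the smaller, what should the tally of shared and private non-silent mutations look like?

My first question is whether one small cube can represent a 3 cm tumour. It holds 125 cubic millimetres out of roughly 14,000, or about 1%, so it will miss many regional mutations. But mutations acquired before the tumour's founding expansion are inherited throughout it, including by any cell that left to seed the smaller lesion. Sampling therefore changes the private counts while leaving that trunk visible. To erase the overlap, seeding would have to precede nearly all the detectable mutations, which is unlikely when so many accumulate over decades before the tumour expands.

Next I check whether the reads could run short. Each cube should contain millions of cells, so template is plentiful. At 50% malignant cells, a clonal heterozygous mutation in a diploid region has an allele fraction near 25%, giving about 60 of 240 reads. Even one mutant copy in four gives about 40 reads, against the roughly five to ten needed for a call. Poor coverage or chromosome loss could remove some shared mutations, but hardly the whole trunk. Detection mainly fades for subclones below roughly 10 to 15% of cancer cells.

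If the larger tumour seeded the smaller, I would expect a substantial shared block of identical non-silent mutations: roughly a few tens in a never-smoker, and a hundred to several hundred in a smoker. That will often be half or more of each list, with a few to many tens private to each sample, although the proportion depends on when the lineages diverged. Shared mutations should be mostly clonal in both and include many passengers, and I would check apparently private sites directly in the other tumour's reads. Finding no overlap, or only a common KRAS or EGFR hotspot, would point to independent primaries. Extensive sharing would establish common origin, though not the direction of seeding.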